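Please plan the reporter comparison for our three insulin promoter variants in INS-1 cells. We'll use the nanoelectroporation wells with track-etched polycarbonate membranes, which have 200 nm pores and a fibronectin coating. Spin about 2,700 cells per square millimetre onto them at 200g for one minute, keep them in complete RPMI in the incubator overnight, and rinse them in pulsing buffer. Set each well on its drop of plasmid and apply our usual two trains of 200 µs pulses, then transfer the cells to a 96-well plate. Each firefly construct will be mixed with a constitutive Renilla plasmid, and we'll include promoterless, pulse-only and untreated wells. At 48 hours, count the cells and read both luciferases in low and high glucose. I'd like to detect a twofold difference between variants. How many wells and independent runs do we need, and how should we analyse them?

The number of wells depends on how many transfected cells reach the reading plate. At 2,700 per square millimetre, most should touch the membrane, and a night on fibronectin should improve their seal over the pores. They will not pass through 200 nm openings. But that same attachment makes me doubt that pipetting will lift them afterwards. I could leave the best-attached, best-transfected cells behind and collect mostly loose ones that received little DNA. Counts might look tolerable while both luciferases sat near background, which no normalisation would rescue.

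Some plasmid may stick to the coating or remain in the drop, but similarly sized constructs should suffer similar losses, and Renilla should absorb most differences in delivery. Pulse toxicity is shared across variants and will show against untreated cells. Glucose could alter Renilla itself, although that largely cancels when I compare variants at the same concentration. Since the assay consumes the cells, each electroporation must supply both glucose conditions, with enough time for luciferase made in ordinary RPMI to decay.

Separate days are my true replicates. If the difference between two variants has a standard deviation of about 0.5 log2 units across runs, five runs give roughly 90% power for a twofold effect, allowing for three pairwise comparisons. That variance is my assumption, and noisier runs would require more.

I will do five independent runs of fourteen electroporation wells: three per variant, three promoterless with Renilla, one pulse-only and one untreated. After a short recovery, I will detach the cells with trypsin and inspect the membranes to confirm release. Each suspension will be split between two culture wells, switched to low or high glucose for the final 24 hours. I will average background-subtracted log2 firefly/Renilla ratios within runs, fit variant, glucose and their interaction with run as a block, and report fold differences with Tukey-adjusted intervals.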